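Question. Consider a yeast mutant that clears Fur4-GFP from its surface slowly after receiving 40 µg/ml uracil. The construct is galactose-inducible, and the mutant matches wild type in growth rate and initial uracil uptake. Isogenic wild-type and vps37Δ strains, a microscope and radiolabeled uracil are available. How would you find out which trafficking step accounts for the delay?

Model answer. Poor entry of the uracil trigger is unlikely, since initial uptake is normal.

A surface level is a balance between departure and return. Slower departure and greater return look alike, and any chase method that removes one flow changes what is being measured.

Here the flows are internalization and recycling. Cycloheximide, by an unknown mechanism, eliminates detectable Fur4 recycling in vps37Δ. Used as the only chase, it could make a recycling mutant seem normal.

Use that block deliberately. Confirm it by refeeding carbon-starved vps37Δ cells with glucose, with and without 0.1 mg/ml cycloheximide. Next, induce mutant and wild type, repress with glucose for 20 minutes, and trigger endocytosis with either uracil or cycloheximide. Follow uptake for up to two hours, plotting the percentage remaining on a log scale. Slower loss in cycloheximide indicates impaired internalization, whereas normal loss there, with delay in uracil, indicates increased recycling. Because the triggers differ and equal slopes can conceal a subtle defect, also check that surface ubiquitination of Fur4 is normal.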